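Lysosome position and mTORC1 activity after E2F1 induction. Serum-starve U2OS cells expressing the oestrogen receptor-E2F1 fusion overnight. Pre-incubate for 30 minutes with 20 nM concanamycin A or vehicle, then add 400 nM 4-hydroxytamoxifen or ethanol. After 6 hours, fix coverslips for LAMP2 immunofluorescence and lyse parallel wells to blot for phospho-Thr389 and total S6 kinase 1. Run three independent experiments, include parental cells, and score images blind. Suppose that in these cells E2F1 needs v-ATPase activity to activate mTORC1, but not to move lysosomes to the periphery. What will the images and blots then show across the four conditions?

The obvious expectation is that the two readouts will separate. Starved cells given vehicle and ethanol should have mostly perinuclear LAMP2 and little phospho-Thr389. Adding 4-hydroxytamoxifen should spread lysosomes towards the periphery and raise phospho-Thr389. Concanamycin A alone should leave lysosomes largely perinuclear, with phosphorylation at or below baseline. With both drugs, lysosomes should still move outwards while phosphorylation stays low.

What could undo this is an effect of the drugs on lysosomes themselves. Tamoxifen derivatives are weak bases that accumulate in acidic compartments, but appreciable lysosomal disturbance generally takes micromolar concentrations, well above 400 nM, and the parental cells would reveal any such effect. Concanamycin A can enlarge lysosomes and shift their distribution somewhat. However, LAMP2 staining does not depend on acidity, and comparing both drugs against concanamycin A alone isolates the movement caused by E2F1. A 20 nM dose given 30 minutes ahead is ample to inhibit the pump. Neither effect should obscure the comparison.

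The expected pattern therefore holds. Images will show peripheral lysosomes in both 4-hydroxytamoxifen conditions, whereas blots will show a clear rise in phospho-Thr389 only with 4-hydroxytamoxifen in the absence of concanamycin A. Total S6 kinase 1 should stay about equal across lanes, and parental cells should show neither response to 4-hydroxytamoxifen. Moving lysosomes outwards is thus insufficient for E2F1 to activate mTORC1 when the v-ATPase is blocked.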